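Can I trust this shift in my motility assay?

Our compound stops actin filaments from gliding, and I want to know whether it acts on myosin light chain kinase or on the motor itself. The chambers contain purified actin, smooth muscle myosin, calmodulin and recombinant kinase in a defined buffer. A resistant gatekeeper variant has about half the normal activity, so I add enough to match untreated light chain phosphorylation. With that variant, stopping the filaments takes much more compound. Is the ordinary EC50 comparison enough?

A hasty EC50 comparison can wrongly dismiss a target in living cells, where a weakened mutant may leave growth dependent on a backup kinase that the compound also blocks. Your chambers contain only one kinase, however, so nothing can take over its job, and controls for a backup would have nothing to test.

Use the ordinary ratio, EC50(variant)/EC50(wild type), and obtain its confidence interval from log ratios across independent preparations. A ratio clearly above one supports your reading that the compound stops gliding by inhibiting the kinase.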